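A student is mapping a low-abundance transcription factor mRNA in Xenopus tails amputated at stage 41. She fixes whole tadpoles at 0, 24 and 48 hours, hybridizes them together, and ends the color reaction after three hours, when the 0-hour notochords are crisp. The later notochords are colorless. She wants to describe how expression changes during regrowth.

**Has the gene switched off?**

She cannot tell. Reagents enter freshly cut notochords easily, but wound epithelium seals them within a day, which can hide continuing expression.

**How should she repeat the experiment?**

She should optimize on healed tails, using 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, stopping sooner if sense controls darken.

**Would paler staining then mean less mRNA?**

It might not, because access may still differ. She should check by hybridizing on sections.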